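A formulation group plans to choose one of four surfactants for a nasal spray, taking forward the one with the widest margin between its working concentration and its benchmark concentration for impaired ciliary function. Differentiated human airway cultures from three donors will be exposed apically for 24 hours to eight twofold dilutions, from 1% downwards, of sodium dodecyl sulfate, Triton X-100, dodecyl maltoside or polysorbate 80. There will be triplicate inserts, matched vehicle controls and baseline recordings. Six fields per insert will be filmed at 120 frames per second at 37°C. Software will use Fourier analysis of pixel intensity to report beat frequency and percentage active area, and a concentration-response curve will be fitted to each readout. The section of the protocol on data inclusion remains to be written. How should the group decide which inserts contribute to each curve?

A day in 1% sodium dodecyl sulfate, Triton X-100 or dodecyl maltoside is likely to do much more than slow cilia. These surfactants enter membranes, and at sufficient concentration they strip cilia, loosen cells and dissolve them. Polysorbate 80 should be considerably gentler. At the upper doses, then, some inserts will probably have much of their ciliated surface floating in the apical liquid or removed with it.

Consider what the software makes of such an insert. It counts pixels as active when their brightness fluctuates, then takes a frequency from those same pixels. Floating fragments or detached ciliated cells could satisfy both calculations. There is thus a risk that active area rises again in ruined tissue, bending the curve and giving a harsh surfactant a generous margin. Requiring a minimum area would not catch that.

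What could distinguish such an insert from a living one? It would take a separate measurement of tissue health. The group should collect basolateral medium for lactate dehydrogenase, film the cultures, and then measure metabolic viability and electrical resistance on the same inserts. Low viability, backed by enzyme release or barrier collapse, removes an insert from both fits, however convincing its video looks. It is reported as cytotoxic at that concentration, so the harm stays in view.

Living inserts with little movement remain in the area fit, with frequency recorded as unmeasurable unless real beating is visible. The viability cutoff should be checked against pilot histology and fixed before the surfactants are compared.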